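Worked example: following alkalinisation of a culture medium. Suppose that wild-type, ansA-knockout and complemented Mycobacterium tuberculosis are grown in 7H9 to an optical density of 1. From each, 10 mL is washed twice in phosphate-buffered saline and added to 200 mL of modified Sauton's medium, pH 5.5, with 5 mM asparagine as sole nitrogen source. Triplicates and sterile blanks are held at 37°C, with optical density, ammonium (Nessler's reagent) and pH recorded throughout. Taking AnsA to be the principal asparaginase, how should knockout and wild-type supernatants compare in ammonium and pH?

The inoculum is diluted about twentyfold, giving a starting optical density near 0.05, and two washes make ammonium carryover negligible. Asparagine at 5 mM supplies 5 mM amide nitrogen and 10 mM nitrogen in total. Growth to an optical density of 1 consumes roughly 3 mM, so there is room for millimolar ammonium release, well above Nessler's detection limit and any small medium background.

Buffering could hide the pH change. Hydrolysis to ammonium and aspartate is itself nearly neutral, and net alkalinisation follows as the cells oxidise the carbon skeleton, consuming protons. Sauton's citrate and phosphate absorb roughly a few millimoles per litre per pH unit in this range. That is comparable to the base available, so buffering should slow and limit the rise without erasing it.

Lower knockout biomass could also reduce ammonium output. However, the strains start at equal density, and poor growth on this nitrogen source is itself an expected consequence of losing the principal asparaginase. It widens the difference in the same direction. It matters only for assigning a per-cell defect, which can be assessed from early ammonium release against the recorded optical densities.

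Wild-type supernatant should therefore accumulate ammonium, plausibly to low millimolar levels, and rise in pH over days to weeks, by roughly half a unit to a unit or more depending on buffering. The knockout should release much less, remain near pH 5.5 and grow poorly. Complementation should restore the wild-type pattern, while blanks stay essentially unchanged.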